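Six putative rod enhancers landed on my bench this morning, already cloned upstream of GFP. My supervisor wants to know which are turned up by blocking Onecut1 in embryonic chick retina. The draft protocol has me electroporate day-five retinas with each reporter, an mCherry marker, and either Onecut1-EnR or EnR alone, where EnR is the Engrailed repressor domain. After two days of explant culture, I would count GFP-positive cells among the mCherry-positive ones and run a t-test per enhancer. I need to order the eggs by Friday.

I should order enough for more reporters. Onecut1-EnR can push up even enhancers unrelated to rods by about two- to fourfold over EnR, so all six could pass a t-test without being specific. An enhancerless construct may stay almost dark either way and miss this.

Most of all, I need a bipolar-cell enhancer in our backbone under both effectors, after checking that it is countable at harvest and that Onecut1 does not specifically control it or its cell type. Its rise will set my background, since the rough range above has narrow support. I will also include the enhancerless construct for leakiness, a rhodopsin promoter that should rise, and a Onecut1-dependent Thrb enhancer that should fall.

With four retinas per condition in two independent runs, I will calculate each reporter's Onecut1-EnR/EnR fold change and divide it by the bipolar enhancer's. A hit must rise significantly, and the multiplicity-adjusted interval for that ratio, from a reporter-by-effector interaction on log percentages, must lie above 1 in both runs. I will check raw percentages for unstable, near-zero baselines. Even a hit could be regulated indirectly.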